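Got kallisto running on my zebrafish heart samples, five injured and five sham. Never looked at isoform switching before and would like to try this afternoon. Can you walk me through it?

Use IsoformSwitchAnalyzeR in R, which reads kallisto output directly. Five per group is a good design, and an afternoon is enough, provided your libraries cover whole transcripts rather than just 3' ends.

1. Install it with BiocManager::install("IsoformSwitchAnalyzeR"). Gather the transcript FASTA behind your index and the GTF from the same release. For Ensembl, use the chr_patch_hapl_scaff GTF if available, since the FASTA can include alternative scaffolds.

2. Put the ten kallisto folders in one directory and run quant <- importIsoformExpression(parentDir = "kallisto"). Check with a PCA of log abundances that injured and sham separate.

3. Make a data frame called design, with sampleID matching the sample column names and a condition column. Add batch or sex if relevant.

4. Run sw <- importRdata(isoformCountMatrix = quant$counts, isoformRepExpression = quant$abundance, designMatrix = design, isoformExonAnnoation = "genes.gtf", isoformNtFasta = "transcripts.fa"). The misspelling of "Annoation" is the package's own. If IDs don't match, try ignoreAfterPeriod = TRUE in both import calls.

5. Remove weakly expressed and single-isoform genes with sw <- preFilter(sw), using the defaults to start.

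6. Test with sw <- isoformSwitchTestDEXSeq(sw), since the package's satuRn option can miss a lot at five per group. The defaults require an FDR below 0.05 and a change in isoform fraction (dIF) above 0.1. Since dIF is condition 2 minus condition 1, name your groups "a_sham" and "b_injured" so that positive means increased after injury.

7. List hits with extractTopSwitches(sw, n = 20), and view them with switchPlot(sw, gene = "yourgene"). Favour well-expressed genes that shift consistently across replicates.

DEXSeq can overcall transcripts, so retest before committing to hits. With kallisto bootstraps (rerun with -b 30 if needed), import using catchKallisto in edgeR 4.6 or later, and divide each transcript's counts by its overdispersion to offset noise from reads shared between isoforms. Then run filterByExpr, normLibSizes, glmQLFit and diffSplice with your gene IDs. The benefit varies between datasets, so check that division tightens the plotBCV trend.

If nothing comes up, check for an outlier sample and heavy transcript losses at import or filtering. Leave protein domain predictions for another day, as they need external tools.

Injured hearts gain immune cells, fibroblasts and activated epicardium, so a switch may reflect a changed cell mixture. Zebrafish isoform annotation is also incomplete, so align the reads with STAR and inspect your favourites in IGV before ordering primers.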